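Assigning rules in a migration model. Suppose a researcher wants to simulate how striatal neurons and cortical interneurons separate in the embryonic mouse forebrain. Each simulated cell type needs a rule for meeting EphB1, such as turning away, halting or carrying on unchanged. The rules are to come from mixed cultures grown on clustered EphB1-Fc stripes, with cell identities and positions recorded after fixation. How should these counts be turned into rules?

Measure each population on both a standard and a higher coating before assigning any rule. At 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody, interneurons are repelled and striatal neurons spread evenly. At 50 µg/mL with 80 µg/mL antibody, interneurons are still repelled, but most striatal neurons lie on the stripes. A model built on the lower coating alone would wrongly make striatal neurons blind to EphB1.

Pair each coating with Fc alone, matched in molarity and antibody. Divide each population's on-stripe fraction by the stripes' share of the area, and accept a preference only if its control stays even. Do not enter the higher concentration as a threshold, because it is only a dose known to work.

A halting rule needs further evidence, since selective adhesion could also gather cells on stripes. Score explant outgrowth by cell type with 5 µg/mL soluble EphB1-Fc against Fc alone. The cue shortens striatal migration, though that does not explain the gathering. Give interneurons an avoidance rule and striatal neurons a dose-dependent preference, and mark any halting mechanism as an assumption.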